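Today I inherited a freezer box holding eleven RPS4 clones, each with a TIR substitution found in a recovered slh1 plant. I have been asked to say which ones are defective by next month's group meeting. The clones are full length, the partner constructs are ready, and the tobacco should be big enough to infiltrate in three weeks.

I cannot rely on these clones alone, because an overexpressed pair can kill leaves even with a faulty TIR domain. I will also put each change into residues 1–250 with GFP and express that by itself, next to wild-type fragment and GFP controls, scoring around day three. Both formats need blots before collapse. If protein is normal and death repeatedly drops in either, I will record impairment. When only the fragment fails, I will keep the allele, but I will need crosses before claiming that it caused suppression.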